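Does an ingredient cancel out because every tube contains it? A universal buffer mixture keeps the same components across a pH series, yet it can make a fatty acid α-dioxygenase's broad optimum look narrow. Some buffers inhibit these enzymes, for unknown reasons.

Nor does salt cancel in membrane leakage tests. Gold nanoparticles release dye from vesicles in saline but hardly at all in low salt, while saline alone does nothing. Possibly it aggregates the particles. In both examples, a constant background has an unequal effect across conditions.

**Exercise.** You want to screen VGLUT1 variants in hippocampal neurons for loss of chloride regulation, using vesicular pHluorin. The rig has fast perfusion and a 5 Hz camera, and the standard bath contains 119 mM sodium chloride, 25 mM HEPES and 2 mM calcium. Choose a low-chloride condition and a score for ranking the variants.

**Solution.** Any design built on this bath inherits a concentrated additive, which may matter under treatment despite being harmless in controls. HEPES is shared by all samples, like the universal mixture, and needs a partner to show its effect, like the salt. That partner is chloride removal, which probably stalls the proton pump and leaves enclosed buffer to govern the final pH. Ranking by residual brightness could thus confuse buffer sensitivity with chloride regulation.

With the normal transporter, gluconate gives a plateau in 25 mM HEPES that disappears in 5 mM or with methanesulfonate. Slowed acidification survives both changes, so use methanesulfonate and score the rate. Quench surface signal at pH 5.25 straight after stimulation, fit the protected decay, and divide its time constant by that in chloride. Retest wild type and every hit with both substitutes at 5 and 25 mM HEPES.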